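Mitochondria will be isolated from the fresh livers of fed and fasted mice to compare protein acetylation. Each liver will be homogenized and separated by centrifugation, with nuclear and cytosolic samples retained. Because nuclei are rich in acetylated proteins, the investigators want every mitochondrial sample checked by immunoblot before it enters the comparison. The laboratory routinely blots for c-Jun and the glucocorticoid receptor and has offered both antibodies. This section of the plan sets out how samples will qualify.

Eligibility will depend on histone H3, and neither offered antibody will be used to judge purity. In some human cells, including the liver cancer line HepG2, c-Jun and Jun-D occupy mitochondria as well as nuclei. The glucocorticoid receptor has also been reported there. Bands from such proteins could lead us to exclude good samples or spin away material in pursuit of a signal that belongs in it.

Jun localization may vary with cell type, and human cultures do not settle what happens in mouse liver. That uncertainty is enough to leave a Jun band uninterpretable. Any replacement marker must first be validated alongside H3 in our own fed and fasted tissue.

1. We will homogenize gently in cold isolation buffer and remove nuclei at roughly 720 × g for 7 minutes.
2. Only the top 70% of the supernatant will go forward to a 12-minute spin at 10,000 × g, which collects the mitochondria.
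3. All three fractions will be loaded at the same amount, between 15 and 20 µg. The dye front will remain on the gel, and transfer will use a 0.2 µm membrane to retain H3.
4. Blots will be probed for H3, VDAC1 and tubulin. A blot lacking strong nuclear H3 will be rerun.
5. A mitochondrial sample will qualify if it is enriched for VDAC1, carries little tubulin and shows no more than a trace of H3 on extended exposure. Finding c-Jun or Jun-D in it later will not reverse that decision.
6. Where H3 is plainly visible, we will repeat the slow spin or prepare the sample with milder homogenization, then test again.

These criteria do not address endoplasmic reticulum or peroxisomes. Assigning any newly detected acetylated protein to mitochondria will require independent support, such as immunogold counts against a secondary-only control.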